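In cells overexpressing the lysosomal channel TRPML1, pretreatment with the mitochondrial uncoupler CCCP lowers the Ca²⁺ response to GPN but raises the response to the TRPML1 agonist ML-SA1. GPN releases Ca²⁺ independently of the channel and is a rough proxy for lysosomal store content. In practical experience the two responses usually move together, so it is tempting to predict one from the other. Here that gives the wrong direction.

**Why do the responses diverge?**

In overexpressing cells, CCCP raises basal TRPML1 current through reactive oxygen species. It also increases agonist-evoked current at endogenous channel levels. Sensitized channels therefore likely enlarge the ML-SA1 peak, although lost mitochondrial Ca²⁺ uptake could contribute. The GPN response possibly falls because active channels leak Ca²⁺ and partly drain the store. CCCP could instead lower it independently of TRPML1, for example through ATP loss.

**What should I measure?**

Measure both responses, using separate sister coverslips so that neither probe depletes the store for the other. Image with Fura-2 in Ca²⁺-free solution containing 1 mM EGTA. This pairing has not been compared with a direct measure of store content.

**How do I check another pretreatment?**

If your pretreatment may activate TRPML1, compare it with vehicle in at least three experiments, using GPN and submaximal ML-SA1. Both probes must give clear, unsaturated responses in vehicle-treated cells. If the responses change differently, report both. This shows divergence without identifying its cause. If they move together or stay unchanged, sensitization can still be hidden, so record lysosomal currents before ruling it out.

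**What if I want to claim a TRPML1 leak?**

Divergence alone is not enough, because a TRPML1-independent loss can give the same pattern. You would need to show that Ca²⁺ inside lysosomes falls and that the fall requires TRPML1 activity.

**How far does this hold?**

The divergence is established for 10 μM CCCP applied for one hour to overexpressing cells. With endogenous channels, other exposures or directly applied oxidants, run the check.

**When is the usual expectation right?**

Expect both responses to fall when the store is nearly emptied, or when lysosomal Ca²⁺ drops without changes in channel number, gating or cytosolic clearance to offset it. After CCCP under the conditions above, expect a larger ML-SA1 peak despite a smaller GPN response. Measure both, and do not read the agonist peak as store size.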